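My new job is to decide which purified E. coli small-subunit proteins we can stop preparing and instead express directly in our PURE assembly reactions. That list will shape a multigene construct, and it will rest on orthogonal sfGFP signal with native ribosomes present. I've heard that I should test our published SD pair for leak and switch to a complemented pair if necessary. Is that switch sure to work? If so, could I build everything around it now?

No, it isn't sure to work here, although it is a reasonable fallback. Complementing the standard strong SD and the anti-SD cuts leak roughly fourfold with reconstituted E. coli 30S and sfGFP in PUREfrex 2.0. The pair also works there as a readout beside dilute native 30S. Whether it beats other pairs against native subunits, or with our leader, is unsettled. The benefit may come from poor pairing with the native anti-SD, but if our leak comes from initiation that needs no SD, complementing might not help.

I may not need it at all. Published pairs give different results in different labs, from no detectable leak to about 10% of normal expression. What I can't do is skip the measurement. If I mistake native translation for assembly, I'll put genes in the construct whose products never make working subunits.

Here is my order of work.

First, I'll run our present reporter and a normal-SD reporter with 0.03 µM native 30S and 0.3 µM 50S, plus a no-30S blank, each in triplicate. A background reading from our reporter, followed by signal with matched subunits, means we keep it.

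Second, if it leaks, I'll make the complemented pair and hold it to the same standard. I'll include bS1 at 0.5 µM because its signal depends strongly on that protein. Its subunits also translate other SDs, which is harmless for this purpose.

Third, I'll use the passing pair with those native subunit concentrations, 20 nM 16S template, 2 nM reporter template and 0.5 µM of each small-subunit protein.

Fourth, I'll replace one protein at a time with 4 nM of its normal-SD template and record 4 h of fluorescence at 37 °C, with and without that template. For uS7, uS8 and uS15, expression gets a 2 h head start on rRNA transcription.

The nine leak-test wells go first. I'll hold the construct order, and shortlist the genes whose templates clearly raise fluorescence from a reporter that has passed.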